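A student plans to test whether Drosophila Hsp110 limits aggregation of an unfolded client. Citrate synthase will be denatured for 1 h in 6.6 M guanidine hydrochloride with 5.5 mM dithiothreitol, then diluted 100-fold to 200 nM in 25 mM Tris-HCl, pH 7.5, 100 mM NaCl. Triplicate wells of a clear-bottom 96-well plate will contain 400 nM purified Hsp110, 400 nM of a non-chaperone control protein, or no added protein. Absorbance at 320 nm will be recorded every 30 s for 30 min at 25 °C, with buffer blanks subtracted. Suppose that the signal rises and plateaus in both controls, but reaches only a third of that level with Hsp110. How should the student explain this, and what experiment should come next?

I'll first work out what is in each well. Citrate synthase at 200 nM is roughly 10 μg/ml, and Hsp110 at 400 nM is roughly 35 μg/ml. Dilution leaves 66 mM guanidine and 55 μM dithiothreitol in every condition, too little to keep the client unfolded or to unfold the chaperone. The protein concentration is about a thousandfold below that needed for crowding, and the control protein shows that simply adding protein does not protect.

Could Hsp110 run out, or act too slowly? There are two molecules per client chain, enough for substantial capture without recycling. With a rough association rate of 100,000 to a million per molar per second, binding takes a few seconds to half a minute. That competes with the earliest client collisions and is faster than the growth of large aggregates over minutes. Partial protection is therefore what I would expect, with some chains escaping before capture. No ATP is needed for this kind of holding.

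I also wonder how faithfully the signal reports aggregation. So little client gives modest turbidity, but clear rises and plateaus in both controls show that it is measurable. Scattering depends strongly on particle size, however, so one third of the signal need not mean one third of the aggregated mass. Smaller particles would change the numerical interpretation, while still showing that Hsp110 limits aggregate growth.

I would have the student explain the result as ATP-independent holdase activity: Hsp110 binds unfolded citrate synthase and keeps it out of large aggregates. The next experiment should be a titration, from about 100 to 1,600 nM Hsp110, with endpoint centrifugation and immunoblotting of supernatant and pellet. I expect scattering to fall and soluble client to rise with dose. Adding Hsp70, Hsp40 and ATP and measuring recovered enzyme activity would then test whether the held client can be refolded.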